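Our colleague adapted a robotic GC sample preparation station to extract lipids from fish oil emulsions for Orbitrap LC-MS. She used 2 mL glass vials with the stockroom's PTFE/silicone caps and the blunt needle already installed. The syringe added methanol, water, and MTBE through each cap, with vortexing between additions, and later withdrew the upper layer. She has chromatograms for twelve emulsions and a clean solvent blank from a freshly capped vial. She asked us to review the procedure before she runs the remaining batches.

Replace the septa with plain PTFE discs that have no elastomer backing. Repeated piercing fractures a septum's PTFE face, and vortexing then washes MTBE over the silicone behind it. The extracted polysiloxanes can suppress lipid ionization and consume fragmentation scans. Expect plain discs to lower these peaks roughly a hundredfold or more. Rubber backing helps much less, and pre-slit septa probably fail too. Her clean blank offers no reassurance, because solvent never washed its punctured cap.

She should then make the following changes.

1. Install a conical, side-port needle (point style 5). Her blunt needle can core the discs and clog, and conical needles with a bottom port still clog occasionally.
2. Add labeled internal standards before extraction. Hold waiting vials at about 4°C and process them promptly, since PTFE does not reseal.
3. Starting from the recipe for plasma, bring 25 µL of sample to 800 µL in 50% methanol. Add 750 µL of MTBE, vortex, centrifuge, and collect about 520 µL of upper phase.
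4. Repeat with 600 µL of pure MTBE and collect about 860 µL. One extraction alone loses phospholipids and lysophospholipids, and premixed MTBE/methanol/water can separate in its reservoir.
5. Adjust withdrawals to the observed layers, finally leaving about 100 µL of organic phase above the interface.
6. Take blanks through every puncture and vortex step with both closures, and compare the series of ions spaced 74.019 Da apart.
7. Inspect for debris and leaks, and weigh pierced vials across the longest wait to assess evaporation.
8. Measure recovery, linearity, precision, and carryover in the emulsions, watching triglycerides because they tend to recover less well.

The size of the improvement is known from only one platform, so her own blanks must confirm it. A lower background does not guarantee more identifications, and pierced discs should not be trusted for storage.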